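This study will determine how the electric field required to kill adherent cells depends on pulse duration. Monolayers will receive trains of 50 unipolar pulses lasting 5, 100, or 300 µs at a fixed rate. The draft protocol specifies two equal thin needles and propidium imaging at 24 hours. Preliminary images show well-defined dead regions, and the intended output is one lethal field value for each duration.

**Amendments.** Two changes will precede data collection. First, all groups will use a 1.2-mm cathode and a 0.5-mm anode, with centers 2.2 mm apart. From roughly 100 µs upward, lethal trains can build an insulating gas layer on a thin cathode. The field may then depart from the simulation at either electrode, in either direction, and the error could pass for an effect of duration. Its size is unknown, so affected exposures will be repeated without bubbles.

Second, staining will move to 2–4 hours. By 24 hours, detachment of dead cells and spread of survivors can reduce a lesion without spoiling its shape. With field roughly proportional to 1/r, a 0.5-mm radius recorded as 0.4 mm overstates the threshold by about a quarter. Immediate staining is also unsuitable because it labels cells that would recover.

**Exposure and model.** Cells will be pulsed in medium containing 25 mM HEPES, at voltages that place the border 0.3–1 mm from the electrode. A 1-V simulation of the actual electrodes, well, and liquid depth will supply e(r), the field per volt about 5 µm above the growth surface.

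**Primary outcome.** The radius r will run from the anode center to the lesion border, perpendicular to the interelectrode line. Cathode borders will be excluded because cells may peel there. Each well's threshold will equal its applied voltage multiplied by e(r).

**Validation.** Evidence from other laboratories is mixed, and the electrode dimensions and duration cutoff are only starting points. We will therefore observe the strongest train for gas. Separate wells will be stained at times through 24 hours, and the time giving the largest lesion after resealing will replace the default if they differ. Each duration will be tested at a second voltage, which should alter r while leaving the threshold unchanged. A thermochromic sheet under the tips will assess heating.

**Scope.** Estimates will be reported for the tested pulse duration, number, and rate. Extension to tissue will require its own validation.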